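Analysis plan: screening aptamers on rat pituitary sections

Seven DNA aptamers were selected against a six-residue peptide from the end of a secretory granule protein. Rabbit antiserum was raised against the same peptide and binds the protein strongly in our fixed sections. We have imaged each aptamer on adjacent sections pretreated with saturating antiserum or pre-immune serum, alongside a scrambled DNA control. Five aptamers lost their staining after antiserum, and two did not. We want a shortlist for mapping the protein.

We will read the blocking experiment in the ordinary way, advancing the five blocked aptamers and setting aside the other two as probably off-target.

Persistent staining is ambiguous when the selection peptide is long enough to carry two epitopes, as one of about 14 residues is. Antibodies may then occupy one stretch while an aptamer binds the next. Our peptide has six residues, which is no more than a single typical linear epitope. An antibody bound there leaves no separate stretch for an aptamer, so an assay for simultaneous binding is not warranted.

The analysis will proceed as follows.

1. An analyst unaware of treatment will outline matching regions on each pair of sections, using images acquired at identical settings. Folded or torn areas will be excluded.
2. We will measure mean intensity in each region and subtract the scrambled DNA signal obtained under the same pretreatment.
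3. For each pair, percentage blocking will be calculated as 100 × (1 − corrected intensity with antiserum ÷ corrected intensity with pre-immune serum). Using pre-immune serum as the reference accounts for general effects of serum on staining.
4. Values will be averaged within each animal, and we will report the mean and confidence interval across animals.
5. We will confirm that every staining run included an aptamer that was blocked, which shows that the antiserum worked in that run.
6. Aptamers whose signal consistently falls to about background will be shortlisted and ranked by their signal over background in the pre-immune sections. Those with unchanged signal will be dropped.

The report will describe shortlisted staining as consistent with recognition of the intended terminal site. Blocking cannot exclude another protein with a similar end that both reagents recognise, so the leading probe will be checked on knockout tissue if any becomes available.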